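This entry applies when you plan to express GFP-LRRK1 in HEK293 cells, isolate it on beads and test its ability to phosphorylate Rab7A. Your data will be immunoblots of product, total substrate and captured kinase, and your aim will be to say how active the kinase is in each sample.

The product forms after extraction, so its signal reports whatever activity your buffers have left the enzyme.

1. Lyse in 0.3% (w/v) CHAPS with phosphatase inhibitors. Ordinary 1% Triton X-100 recovers comparable protein with less activity, so a strong LRRK1 band hides the loss.
2. Wash and assay without Triton, since adding it later could undo the precaution.
3. Keep reactions and exposures linear, so that signal follows activity.
4. Report (phospho-Rab7A / total Rab7A) / LRRK1 signal, which corrects for loading and enzyme recovery.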